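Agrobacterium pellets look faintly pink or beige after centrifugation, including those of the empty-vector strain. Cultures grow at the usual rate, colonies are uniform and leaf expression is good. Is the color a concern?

No, a faint pink or beige pellet is normal for Agrobacterium. Packing the cells together reveals color that you cannot see in a dilute suspension, probably from their own cytochromes and other pigments, along with a little retained medium. If you select with rifampicin, which is orange-red, that can add to the tint.

Seeing it in the empty-vector strain shows that your insert is not responsible, and normal growth, uniform colonies and good expression give no reason to suspect contamination. You don't need to restreak, remake media or run extra tests.

Carry on with your usual preparation. Pour off the supernatant thoroughly and resuspend in infiltration buffer, typically 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 micromolar acetosyringone. If the suspension itself looks orange, one wash in buffer will remove leftover medium and antibiotic, although the pellet may well stay pinkish. The tint will not meaningfully affect your OD600 readings as long as you blank against the buffer. Expect the shade to vary somewhat with the medium, the age of the culture and the size of the pellet.

I would only look again if something else changed:

- Plates show mixed colony types, or colonies that are distinctly red or yellow.
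- A culture becomes dense much sooner than usual or smells different.
- Expression drops in a previously reliable construct, or empty-vector patches start to collapse.

In that case, streak from the glycerol stock onto fresh selective plates, grow for two to three days at 28 °C, and start from a single colony confirmed by PCR for your construct. Incubating a tube of uninoculated medium alongside will show whether the medium is the source.

A quick phone photo of today's pellets against white paper makes a useful reference, both for spotting a real change and for reassuring the next person who notices the color.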